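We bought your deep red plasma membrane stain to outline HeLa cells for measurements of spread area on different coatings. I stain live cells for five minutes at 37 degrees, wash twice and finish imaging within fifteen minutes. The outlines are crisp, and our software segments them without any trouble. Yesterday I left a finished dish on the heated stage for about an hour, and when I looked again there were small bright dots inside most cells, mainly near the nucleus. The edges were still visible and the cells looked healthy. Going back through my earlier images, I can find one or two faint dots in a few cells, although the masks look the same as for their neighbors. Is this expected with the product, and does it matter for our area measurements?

Yes, this is expected, and it shouldn't affect your area measurements. Live cells continually take in their plasma membrane, carrying the stain into endosomes that gather near the nucleus. An hour at 37 degrees is plenty of time for those to become bright dots.

Spread area depends on the outer boundary. Your outlines are crisp and the cells with faint dots segment like their neighbors, so you can keep both your existing data and your protocol.

Keep the same fifteen-minute window for every coating, staining each dish just before you image it. If you ever need longer sessions, check that bright dots aren't shifting the automatic threshold or creating holes in the masks.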